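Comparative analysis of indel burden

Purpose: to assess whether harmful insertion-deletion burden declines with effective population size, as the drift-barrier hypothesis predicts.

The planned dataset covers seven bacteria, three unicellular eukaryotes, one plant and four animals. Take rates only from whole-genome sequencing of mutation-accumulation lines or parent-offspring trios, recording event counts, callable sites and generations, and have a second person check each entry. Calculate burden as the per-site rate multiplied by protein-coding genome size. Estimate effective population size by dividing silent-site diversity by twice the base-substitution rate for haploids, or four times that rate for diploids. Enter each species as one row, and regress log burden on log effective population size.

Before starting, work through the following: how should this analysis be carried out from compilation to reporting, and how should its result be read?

Let's start with the table. We divide indel counts by callable sites and generations, using consistent size limits and ploidy conventions, then multiply by coding length. We calculate effective population size as specified, check the entries and take logs. Burden here is a proxy for harmful input per generation, since we haven't measured fitness effects.

Now we ask whether ancestry could draw the line for us. If we had only a bacterial cluster and an animal cluster, fifteen points would amount to little more than one comparison. But the plant and animals became multicellular separately, unicellular eukaryotes often have large populations despite being closer to them than to bacteria, and both traits can change greatly along such long branches. Ancestry could make ordinary confidence intervals too narrow, but is unlikely to supply the whole trend. We check this with phylogenetic regression or independent contrasts.

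Next, substitution rate sits in the denominator of our horizontal axis, and it tends to track indel rate. Shared errors could therefore produce a negative slope. However, the two rates count different events, and errors of roughly twofold are small against population sizes spanning roughly four orders of magnitude. Their biological covariation is something the hypothesis itself predicts, although other causes, such as more germline divisions per generation, could also produce it. Plotting burden against diversity alone shows whether the pattern persists without that denominator.

So we run the planned regression and report the source table, a plot labelled by group, and the slope and interval alongside the phylogenetic fit. We expect a negative slope that survives adjustment, perhaps with less precision. We read that as lower coding indel burden in larger populations, consistent with the drift barrier, though fifteen species cannot establish drift as the cause.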